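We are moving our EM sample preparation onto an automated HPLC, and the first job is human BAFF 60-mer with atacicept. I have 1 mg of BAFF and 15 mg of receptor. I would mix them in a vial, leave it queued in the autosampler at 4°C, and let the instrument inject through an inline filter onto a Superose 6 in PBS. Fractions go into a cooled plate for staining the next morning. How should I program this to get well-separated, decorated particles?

The most important change is to turn off the cooling in both the autosampler and the collector. This complex can precipitate almost entirely in the cold. It would settle in the vial or lodge on the filter, and your trace could show only free receptor. At room temperature it redissolves into intact, coated particles, so sediment is no reason to abandon the Fc fusion.

1. Exchange both proteins into 20 mM HEPES pH 8.2, 130 mM NaCl. Performance in PBS and on Superose 6 has not been established.
2. Allow 2.5 receptor dimers per BAFF subunit, which for your 1 mg means 10–11 mg of atacicept. A final volume near 330 µl gives about 3 and 30 mg/ml, respectively.
3. Put a drop on ice, then rewarm it and watch for clearing. Experience with this preparation is limited, so repeat this check for any change of conditions. If warming fails, try dilution, a larger receptor excess or a monovalent binder.
4. If it clears, ice the batch for an hour away from the instrument, spin briefly at 4°C and retain the pellet. Test the liquid for BAFF before throwing it out.
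5. Dissolve the pellet in room-temperature buffer, clarify at room temperature and transfer it to the vial. You can instead keep the mixture warm from the outset, although more free receptor will reach the column.
6. Run a 24 ml Superdex 200 Increase at 0.6 ml/min, with the buffer and entire flow path at room temperature. Collect the peak that precedes free atacicept.
7. Without chilling the fractions, dilute to about 20 µg/ml and stain with 2% uranyl formate, preferably that day.

Verify both components by SDS-PAGE. Retention time near the void cannot tell single complexes from clumps, so image BAFF alone as well. Expect it to span roughly 220 Å, against 340 Å when decorated.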